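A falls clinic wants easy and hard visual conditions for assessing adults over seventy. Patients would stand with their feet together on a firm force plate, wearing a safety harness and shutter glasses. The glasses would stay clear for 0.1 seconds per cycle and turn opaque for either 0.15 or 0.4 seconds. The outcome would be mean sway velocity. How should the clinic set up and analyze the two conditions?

Begin with what reaches the eyes. In one second, the glasses complete 1 / (clear + opaque) cycles, which is their frequency. Multiplying that by the opaque duration gives the fraction of time without vision, opaque / (clear + opaque).

The proposed easy condition has a 0.25-second cycle, giving 4 Hz and 60% occlusion. The proposed hard condition has a 0.5-second cycle, giving 2 Hz and 80%. Switching between them blocks more vision and halves the flicker rate. Report both quantities, because a sway difference cannot be assigned to occlusion alone.

Nothing in this arithmetic says which condition is harder. In young adults standing on one leg on a firm surface, a longer opaque phase can fail to increase sway, for reasons that remain unknown. With older patients, another stance and these timings, that is a risk to check by measurement.

A measured difference contains both the effect of the setting and any effect of going second. If everyone gets the short blackout first, practice could cancel a real increase in difficulty. Reversing the order puts that advantage on the other setting, so the pilot needs both orders.

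1. Assign pilot patients to each order where safe, and include eyes-open and eyes-closed trials.
2. For each setting, compute 100 × (velocity with shutters / velocity with normal vision − 1). Keep the settings as separate categories.
3. Log every step or harness catch, since dropping those trials may remove the worst balance.
4. Compare velocity and failures within each order. If the first condition is worse whichever it is, add familiarization and check again.
5. If 0.4 seconds is otherwise no harder, milder settings or flicker-free dimming are the first things to try, though both are unproven.

Adopt the labels easy and hard only if 0.4 seconds is reliably harder in both orders. Otherwise, assess patients at one fixed setting.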